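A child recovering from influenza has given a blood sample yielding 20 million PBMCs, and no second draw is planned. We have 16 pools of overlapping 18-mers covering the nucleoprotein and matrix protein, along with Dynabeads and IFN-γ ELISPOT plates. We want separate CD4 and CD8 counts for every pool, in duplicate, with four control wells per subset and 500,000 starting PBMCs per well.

The usual design halves the sample and depletes one subset from each half, which throws away half the responders. It gives 20 wells per assay, and we need 36.

A spot arises where a T cell sees presented peptide. Bead-bound CD8 cells probably present to one another, and give roughly the counts of CD4-depleted PBMCs without added presenting cells. Bead-bound CD4 cells can lose two thirds of their spots. It follows that we should capture only CD8 cells and plate both fractions.

Rock all N PBMCs with five to ten anti-CD8 beads per expected CD8 cell for 20 minutes at 4°C. Separate magnetically, wash the bound cells, and resuspend each fraction in N/(5 million) ml. Plating 100 µl gives N/500,000 wells each, here 40.

CD8 responses to 18-mers fade at low doses, whereas high doses may cut CD4 counts threefold. Therefore, incubate for 24 hours with each peptide at 3.3 µg/ml for bound cells and 0.33 µg/ml for unbound cells.

Evidence is limited, especially for the CD4 losses, so first titrate both fractions and compare against conventional depletion in known responders.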